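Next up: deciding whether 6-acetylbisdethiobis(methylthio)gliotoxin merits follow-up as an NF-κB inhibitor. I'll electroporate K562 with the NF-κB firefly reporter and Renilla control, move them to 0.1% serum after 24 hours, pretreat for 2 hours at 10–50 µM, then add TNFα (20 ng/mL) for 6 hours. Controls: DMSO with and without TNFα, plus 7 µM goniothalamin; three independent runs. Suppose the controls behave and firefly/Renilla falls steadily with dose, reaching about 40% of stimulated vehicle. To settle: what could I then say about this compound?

Let's start with what makes the light. Firefly signal reflects reporter transcription, translation and enzyme activity in surviving cells. If the compound did nothing to NF-κB, could we still reach 40%?

Cell death is the obvious candidate, particularly in 0.1% serum. But losing cells removes both luciferases, so it largely cancels in the ratio. Dying cells could distort that ratio by ceasing to make new firefly while retaining older Renilla, but a 60% fall would require widespread injury within eight hours. That seems unlikely, because this derivative lacks the disulfide bridge behind most of gliotoxin's toxicity. Steady raw Renilla and a parallel viability reading would confirm it.

We could also be inhibiting firefly luciferase itself. However, the compound is not the flat, luciferin-like sort that typically does this, and medium removal and lysis would dilute it. Spiking it into stimulated lysate is an easy check.

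Finally, what else is in the vial? Gliotoxin inhibits NF-κB at submicromolar concentrations, so roughly 1% contamination could matter. Nothing given suggests that, although a fungal isolate deserves an LC-MS check before further investment.

So we could say that the compound dose-dependently suppresses TNFα-induced NF-κB reporter activity in K562 cells, by about 60% at the top dose, with half-inhibition probably in the tens of micromolar. That is modest activity which merits follow-up, though it establishes neither a target nor selectivity. We would next examine IκBα degradation, p65 nuclear entry and an endogenous transcript such as IL8, alongside a constitutive firefly control.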